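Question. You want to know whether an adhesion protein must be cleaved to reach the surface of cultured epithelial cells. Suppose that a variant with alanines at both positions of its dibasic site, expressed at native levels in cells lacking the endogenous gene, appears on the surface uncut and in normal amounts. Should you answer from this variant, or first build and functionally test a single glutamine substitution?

Model answer. Wild-type partners cannot be escorting the variant, because the cells make none.

Location is often a treacherous measure, since it can stay normal when a further requirement fails. Bacteria that clear milk agar, for instance, may lack another enzyme needed to live on milk protein. A double alanine adhesion protein can likewise reach junctions and still give a null-like mouse, spoiling a rescue test.

This variant may well be defective too, but the question concerns only arrival, which is observed directly. If uncut protein reaches the surface in normal amounts, cutting is unnecessary for the journey, however badly the protein works afterwards. Answer from the existing variant, and report that surface delivery in these cells does not require cleavage.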